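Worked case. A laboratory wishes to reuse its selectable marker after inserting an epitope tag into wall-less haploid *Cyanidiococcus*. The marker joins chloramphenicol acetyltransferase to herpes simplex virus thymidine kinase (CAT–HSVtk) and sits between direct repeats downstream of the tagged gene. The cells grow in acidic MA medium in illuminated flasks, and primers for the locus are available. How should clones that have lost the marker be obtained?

Spontaneous excision is rare, so the task requires a compound that kills cells keeping the marker. It is tempting to choose one from the marker's name alone. However, the host also matters, and a pairing that is dependable in one genus may do little in a relative. Cells that ought to have died then outnumber the desired ones throughout the experiment.

The habitual choice for HSVtk is ganciclovir, which works in *Galdieria partita*. In CAT–HSVtk *Cyanidiococcus* it causes only a small reduction in growth, a difference that has yet to be explained. Choosing it would give flourishing cultures of mostly marked cells, and might lead the laboratory to abandon a serviceable cassette.

The appropriate drug is 5-fluoro-2′-deoxyuridine, also sold as floxuridine and distinct from both 5-fluorouracil and 5-fluoroorotic acid. Transfer cells to chloramphenicol-free MA containing 10 µg/mL (about 41 µM). Grow the tagged strain and wild type with and without it. Because this dose comes from one genetic background, bracket it with twofold steps for a new strain.

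After seven days, choose the dose at which most tagged cells are dead and wild type survives. Return that culture to the incubator, however lifeless it looks, and expect recombinants at about 21 days. Isolate clones, confirm excision with flanking and cassette-specific primers, and verify sensitivity to chloramphenicol before reusing the marker.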